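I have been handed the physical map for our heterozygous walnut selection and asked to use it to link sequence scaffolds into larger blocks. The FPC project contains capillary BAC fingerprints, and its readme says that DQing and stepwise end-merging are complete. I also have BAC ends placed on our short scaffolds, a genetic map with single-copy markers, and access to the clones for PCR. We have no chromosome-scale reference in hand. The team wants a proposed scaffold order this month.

A DQed map can still hold contigs full of questionable clones, because stricter cutoffs leave strongly matching false joins intact. If I scaffold across one, I could fuse two chromosomes. Excluding loose end-merges won't protect me, as these joins can date from the original build. Nor will rerunning at 1e-60, which I expect most to withstand.

My first job is therefore a column of Q clones over total clones. Anything above about 20% waits for testing, apart from tiny contigs with one Q. I'll add contigs with conflicting linkage groups and start with those that show both signs.

For each, I'll test mapped markers on several clones per section. If two or more belong to one chromosome and two or more to another, I'll split the contig, manually if necessary, and confirm that each piece maps to one region. I'll also watch for distant clusters within a linkage group. One odd clone only needs removal or correction.

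The threshold has thin support and others' experience is mixed, so I'll test random low-Q contigs and some late merges for comparison. Then I can link scaffolds.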